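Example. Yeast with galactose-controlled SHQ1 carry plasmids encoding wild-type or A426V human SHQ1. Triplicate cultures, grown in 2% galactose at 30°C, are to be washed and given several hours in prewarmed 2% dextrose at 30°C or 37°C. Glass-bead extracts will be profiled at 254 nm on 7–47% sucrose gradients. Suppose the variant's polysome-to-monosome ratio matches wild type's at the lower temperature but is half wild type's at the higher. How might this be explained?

The ratio lies several steps downstream of SHQ1. After transfer to dextrose, yeast Shq1 declines and the human protein takes over chaperoning Cbf5, the catalytic subunit of H/ACA snoRNPs. If this fails, H/ACA RNAs are degraded. Loss of snR30 impairs 18S rRNA production, while reduced pseudouridylation can make new ribosomes less effective. Older ribosomes persist but are diluted by growth. Each subunit then ends up free, in an 80S particle or in a polysome, and absorbance at 254 nm counts its RNA whether or not it is translating.

Heat itself could move ribosomes out of polysomes, particularly in yeast relying on a human protein. However, the translational dip after a shift to 37°C largely recovers within about an hour. Any lasting burden from heat or imperfect complementation also falls on the wild-type human control, so it cannot alone explain a twofold difference between the strains. Residual yeast Shq1 would tend to narrow that difference, although it could conceal a mild defect at 30°C.

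Ribosomes can also be redistributed during extraction. Run-off and shearing turn polysomes into monosomes, while heavy material may be lost with debris or at the bottom of the gradient. With rapid chilling, cycloheximide and matched lysis, these losses should be similar between strains, and there is little reason for them to single out the variant at one temperature.

The likeliest explanation is that A426V is a temperature-sensitive, partial loss-of-function variant. It suffices at 30°C over this interval, but folds or handles Cbf5 less well at 37°C, compromising ribosome production and translation. Reduced free 40S with excess free 60S, lower H/ACA RNA levels and a lower 18S-to-25S ratio would support that route. An SHQ1 immunoblot would help distinguish loss of the protein from impaired function.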